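A tap that keeps failing the Legiolert water test is easily taken for a stronghold of treatment-resistant *Legionella pneumophila*. Yet the test simply counts brown or cloudy culture wells, and other bacteria colonising an outlet can produce these too. Species-specific PCR on the positive wells tells them apart.

A signal's specificity thus depends on what else is present, and has to be established afresh in each new setting.

**Worked case**

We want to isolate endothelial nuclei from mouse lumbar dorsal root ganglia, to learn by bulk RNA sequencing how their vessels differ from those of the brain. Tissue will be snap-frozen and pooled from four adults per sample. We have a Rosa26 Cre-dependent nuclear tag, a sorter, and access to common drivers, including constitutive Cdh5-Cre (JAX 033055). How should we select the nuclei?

Sorting on the tag alone would treat a bright nucleus as the water test treats a brown well. The ganglion, like the unusual outlet, has other residents that give the signal. This Cdh5-Cre recombines in nearly all dorsal root and nodose sensory neurons, though not in sympathetic stellate neurons. Their transcripts would be mistaken for a specialisation of ganglion vessels.

The likely cause is transient promoter activity in the embryo, which leaves a permanent excision. Finding no Cdh5 RNA in adult neurons is therefore no reassurance.

Here we can change the label as well as confirm it. Choose Tie2-Cre (JAX 008863), which leaves dorsal root neurons unmarked. Before sorting, stain ganglia from several untreated adults for NeuN and CD31, with tag-negative littermates to set the background. Vessels should carry the tag and neurons should not. Because Tie2-Cre also marks blood lineages, collect nuclei positive for both the tag and an endothelial nuclear protein such as ERG.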